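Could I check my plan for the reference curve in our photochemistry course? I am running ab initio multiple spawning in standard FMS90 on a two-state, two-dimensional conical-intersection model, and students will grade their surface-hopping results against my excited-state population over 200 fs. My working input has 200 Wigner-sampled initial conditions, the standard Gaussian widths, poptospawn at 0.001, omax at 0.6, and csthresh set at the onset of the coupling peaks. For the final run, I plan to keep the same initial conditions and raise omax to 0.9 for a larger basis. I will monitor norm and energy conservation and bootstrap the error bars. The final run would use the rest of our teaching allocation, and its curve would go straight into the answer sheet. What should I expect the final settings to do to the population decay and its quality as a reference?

Your plan assumes that raising omax can only admit more basis functions. That holds if it acts solely as a ceiling on the overlap between a proposed child and functions already present. But spawning also requires a child to overlap its parent well enough, and my concern is that FMS90 may use omax for that minimum too. I am not certain how your version handles this, and it could reverse the effect you intend.

A child has its momentum adjusted to conserve energy on the other surface, which reduces its overlap with the parent. Demanding 0.9 would reject many children that pass at 0.6, especially where the gap is appreciable. With fewer functions on the lower state to receive amplitude, I would expect slower decay and too much excited population at 200 fs. If your version sets the parent threshold separately, I would instead expect a larger, more redundant basis, with a modest change in decay and a greater risk of numerical trouble.

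The other settings worry me less. A poptospawn of 0.001 excludes only very weakly populated parents, and csthresh at the onset of the peaks should catch the important crossings. Two hundred initial conditions should give sampling errors of a few percentage points, and reusing them makes the comparison cleaner.

Your checks, though, would not expose missing spawns. An inadequate basis can conserve norm and energy very well while transferring too little population, and bootstrapping measures only the scatter among initial conditions. You could get a smooth curve with tight error bars and then mark down students whose results are closer to the truth. Even generous spawning leaves the usual approximations of independent initial conditions and approximate coupling integrals, which can matter near an intersection.

So I would not spend the allocation on omax at 0.9. With two states and two dimensions, you can propagate the wavepacket on a grid on a laptop, and I am confident that this makes the better answer sheet. Use the same Hamiltonian, initial state and adiabatic population definition as the students, and confirm that a finer grid and shorter time step leave the curve unchanged.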